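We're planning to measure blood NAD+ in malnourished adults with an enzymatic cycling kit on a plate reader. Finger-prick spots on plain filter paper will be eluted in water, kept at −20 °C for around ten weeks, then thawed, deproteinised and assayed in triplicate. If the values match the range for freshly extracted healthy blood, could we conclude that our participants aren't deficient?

Best answer: Your protocol has a long gap between dissolving the sample and inactivating it. During any such gap, molecules can continue turning into other forms, so that precursors are undercounted and products overcounted. A surface protein of respiratory syncytial virus does this in the refrigerator, settling into a new shape within days, and fixing it afterwards is too late.

Your deproteinisation may likewise come too late. It is natural to treat a stored NAD+ value as a minimum, since it does decay on cards. But by LC-MS/MS, water eluates can show about 1.5 to 2.7 times their original NAD+ after ten weeks at −20 °C, probably because blood enzymes generate it. I would expect your kit to detect the extra too, although the size of the rise in deficient people is unknown. So normal values would not exclude deficiency.

Add two volumes of acetonitrile to each eluate before freezing, or collect on guanidinium-coated cards. Either additive could inhibit your kit's enzymes, so test standards put through the same preparation, and remove the solvent if necessary. Then compare fresh and ten-week portions from several donors, including some with low NAD+, and proceed only if stored values are 85–115% of fresh.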